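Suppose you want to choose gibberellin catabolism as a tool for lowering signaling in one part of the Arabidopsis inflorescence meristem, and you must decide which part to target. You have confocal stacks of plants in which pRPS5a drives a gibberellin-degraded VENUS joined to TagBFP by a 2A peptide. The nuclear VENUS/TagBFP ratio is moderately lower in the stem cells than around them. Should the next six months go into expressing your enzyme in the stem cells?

You cannot tell yet. With this promoter and these fluorophores, the ratio drops at the center even when VENUS carries no degron, so the sensor can exaggerate stem-cell signaling. Nobody has established why. First image a matching nondegradable line under identical conditions and map its ratio. For every plant, divide the central ratio by the peripheral ratio. Then divide the sensor mean by the control mean, bootstrapping plants from both lines for a confidence interval. Your images favor the stem cells only if that quotient falls convincingly below one.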